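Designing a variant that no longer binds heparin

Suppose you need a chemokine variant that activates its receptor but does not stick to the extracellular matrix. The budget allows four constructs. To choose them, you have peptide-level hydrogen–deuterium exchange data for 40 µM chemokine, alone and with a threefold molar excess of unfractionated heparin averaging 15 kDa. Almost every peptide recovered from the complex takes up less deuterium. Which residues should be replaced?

These data cannot yet guide the choice. Repeat the measurement with the protein in excess, beginning at about five proteins per chain.

A long heparin chain holds several proteins through fairly indiscriminate electrostatic contacts and may promote aggregation. Even an equimolar amount can make the entire protein look protected while peptides disappear. Ranking the survivors could therefore waste all four constructs, and an occupancy calculation would give no warning.

1. Prepare protein:heparin ratios of 5:1 and 2:1, plus free protein. Heparin in mg/mL equals protein (µM) × chain mass (kDa) / (1000 × ratio), giving 0.12 and 0.30 mg/mL here.
2. Verify binding in the labeling buffer, for instance by a size-exclusion shift, since salt weakens the interaction.
3. Include an exposure of 30 seconds or less. Protection from limiting heparin may be invisible later.
4. Run a deuterated pilot at each ratio, comparing coverage, uptake and isotope envelopes with the free protein. Examine bimodal envelopes before averaging, as they may represent aggregated, tightly bound or mixed free and bound populations.
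5. Adopt the smallest amount of heparin that reproducibly protects discrete regions and preserves coverage. Lower it if protection is global or peptides vanish, and raise it gradually if nothing changes.

Now design the variants. Choose basic residues in regions that respond to the least heparin, strengthen with more and lie on a positive surface patch. Protection confined to higher doses may be indirect, and protected neutral or disordered segments may reflect folding or protein–protein association. Unchanged regions remain possible contacts because binding may be incomplete. Binding assays on the mutants provide the confirmation.

The starting ratio rests on limited evidence, and laboratories report mixed results, so check it in your own pilot. Weak binding or physiological salt may call for more heparin.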